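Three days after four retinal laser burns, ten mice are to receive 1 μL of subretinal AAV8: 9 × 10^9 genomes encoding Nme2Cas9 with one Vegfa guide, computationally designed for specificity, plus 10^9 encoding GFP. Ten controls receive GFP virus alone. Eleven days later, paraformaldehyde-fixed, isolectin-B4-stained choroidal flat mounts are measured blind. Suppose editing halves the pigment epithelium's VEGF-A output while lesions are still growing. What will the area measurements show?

I'll follow the VEGF-A first. Pigment epithelium secretes much of it toward the choroid, where it drives vessels through the breaks in Bruch's membrane. Macrophages and other cells in the wound also supply it, so halving epithelial output removes less than half of the total. Could the remainder sustain full growth? It would have to keep the endothelial response near saturation, and that seems unlikely because the epithelium is a major adjacent source and these lesions are sensitive to VEGF reduction.

Next I follow the vessels. Some form before the day-three injection, and more appear while AAV8 expression and editing build up. If suppression arrived only after growth had finished, I might see little change. Here, though, it is taken to occur while lesions are still growing, so the delay limits the benefit without removing it. At day fourteen, the vessels largely stay with the choroid when the retina is peeled away, and fixation preserves their isolectin binding. Less growth should therefore reach the final measurement as a smaller stained footprint.

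I also wonder whether sustained Nme2Cas9 expression could cut elsewhere. It could, but to change lesion area those cuts would have to disrupt a relevant gene, or harm the epithelium, in a substantial share of cells within eleven days. With an intrinsically accurate enzyme and a guide chosen for specificity, I expect such events to be far rarer than Vegfa editing. They matter for long-term safety much more than for this comparison.

I expect smaller isolectin-positive lesions in the edited eyes than in the GFP controls. Lesions will still be present, and their area need not fall in proportion to VEGF-A. My rough estimate is a reduction of a quarter to a half, depending on how much growth remains when editing takes effect.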